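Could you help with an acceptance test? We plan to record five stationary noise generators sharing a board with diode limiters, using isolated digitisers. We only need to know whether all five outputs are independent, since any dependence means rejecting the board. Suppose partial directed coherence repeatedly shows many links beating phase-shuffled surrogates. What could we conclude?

Reply: You are fitting a strictly linear model to hardware that may behave otherwise, and such mismatches can spill into the fitted connections. A few nonlinear couplings can yield a dense, falsely significant network, probably because other channels substitute for the missing terms. Labs disagree on this, so anyone locating pathways should cross-check with a nonlinear measure, allowing for its weakness with frequency-specific coupling.

But that artefact needs some real coupling to start from, and any coupling fails your board. Misplaced arrows cannot change your answer. Run the usual surrogate test, allowing for multiple comparisons. If the links hold, conclude that the outputs are dependent and reject the board.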